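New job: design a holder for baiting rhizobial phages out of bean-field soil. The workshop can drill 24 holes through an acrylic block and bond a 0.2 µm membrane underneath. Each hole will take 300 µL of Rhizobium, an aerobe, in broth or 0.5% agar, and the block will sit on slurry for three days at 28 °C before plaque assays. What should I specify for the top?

My instinct says air channels. But that would give me shallow columns of liquid, exposed above, leaky below and higher than their surroundings. Anything built that way may dry or drain faster than the pool beneath restores it.

That is probably what goes wrong in commercial filter plates, where a loose lid lowers coliphage yield in broth and can abolish it in agar. My block is a homemade filter plate with a longer incubation. I don't know that it will behave alike, but if it does I'll discard good soils as barren.

So I'll ask for a flat, polished top, with enough acrylic between holes for adhesive PCR film to seal each separately. There will be no grooves, and no breathable film, which would leave both escape routes open. Phages reach sealed wells without being wicked up, and aerobes can support enrichment in them. The block will sit in a lidded tray bound with Parafilm.

Whether this Rhizobium tolerates it needs a trial on a known phage at 10^6 PFU/mL. I'll accept the prototype if volumes hold, host-free holes come near the reservoir's titre, and seeded holes end well above it.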